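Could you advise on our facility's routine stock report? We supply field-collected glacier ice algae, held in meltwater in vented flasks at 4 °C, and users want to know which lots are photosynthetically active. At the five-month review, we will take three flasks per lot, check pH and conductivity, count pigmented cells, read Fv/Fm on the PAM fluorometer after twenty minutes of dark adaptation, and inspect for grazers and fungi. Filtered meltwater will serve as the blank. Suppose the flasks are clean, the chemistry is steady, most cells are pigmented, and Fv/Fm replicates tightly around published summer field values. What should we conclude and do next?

Users want cells that photosynthesise, so I would first ask which of these measurements actually observes that process. Clean flasks and steady chemistry describe the surroundings, and pigment can outlast metabolism. Fv/Fm gives the potential efficiency of whatever photosystem II still fluoresces after darkness. None of them follows sustained electron flow in the light.

That is grounds for a check, though it took experiment to show how misleading the ratio can be in stored glacier algae, and the evidence is still limited. After months in the cold it can still resemble summer values, with close replicates, when no electron transport is detectable.

I would write "variable fluorescence retained, photosynthetic activity not yet established" and add a rapid light curve to each PAM reading. Step the light up to a level that saturates fresh material, calculate relative electron transport from the yield at each step, and include active algae as a positive control. Call lots active only where transport is measurable. Lots without it may be dormant, so retest them after a week or more in favourable conditions.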